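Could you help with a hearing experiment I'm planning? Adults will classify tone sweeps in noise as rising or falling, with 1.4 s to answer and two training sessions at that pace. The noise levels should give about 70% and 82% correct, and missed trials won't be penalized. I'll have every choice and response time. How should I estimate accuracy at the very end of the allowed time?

Use a curve that is free to fall late. In adults judging visual motion under similar practised deadlines, estimated accuracy can end near chance despite few misses, so extending a plateau would overestimate it. Findings vary across labs, and for hearing this is a possibility to test.

1. Count misses and plot accuracy against response time t, with confidence intervals, at each noise level.
2. Fit each listener's single trials with logit(p) = a + b·min(t, k) + c·max(t − k, 0), keeping b ≥ 0. Search k in 10 ms steps up to 1 s and keep the best likelihood. This is one workable recipe, and it assumes gradual change.
3. Evaluate the curve at 1.4 s. Read that value alongside the late slope c and the miss rate, since it is partly extrapolated from sparse responses.
4. Simulate equally sized datasets from a decision model with fixed evidence bounds, cut them at 1.4 s, and repeat the regression.

Report the endpoint with its interval if late trials support it. If they are too few, or the regression falsely reaches chance in the simulations, leave it unclaimed.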